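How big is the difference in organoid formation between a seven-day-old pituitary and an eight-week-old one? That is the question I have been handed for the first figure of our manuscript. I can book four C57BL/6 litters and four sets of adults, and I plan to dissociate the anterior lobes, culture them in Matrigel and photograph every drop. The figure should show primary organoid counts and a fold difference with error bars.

Each organoid I count will come from cells that were both able to grow and allowed to by their medium. My fold difference therefore depends on what I feed them. Day-seven cells form fewer organoids in complete adult medium than in a pared-down version, whereas adults show no detectable difference. Relying on the adult recipe would make the gap look too small.

The essential step is to send half of each of my eight preparations into each medium. The rest follows from that.

1. I will mix the reduced medium using supplemented serum-free base, 50 ng/ml EGF, 200 ng/ml RSPO1, 100 ng/ml cholera toxin and 10 µM SB202190. I must tick off each one, since neonatal formation mostly fails when any is missing from complete medium.

2. I will withhold noggin, nicotinamide, A83-01, IGF-1, SHH and FGFs 2, 8 and 10. These wild-type primary cultures do not need IL-6.

3. I will stain a sample of each fresh suspension for SOX2 to get its stem cell fraction.

4. I will plate everything alike, using 30 µl drops of 70% Matrigel, 10,000 cells apiece, and 10 µM Y-27632 at seeding. These settings work, though they are not proven best.

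5. I will photograph all drops on the same culture day, before any passaging, and score structures at least 100 µm wide.

6. I will divide each count by total cells plated and, separately, by SOX2-positive cells plated. Error bars will come from independent preparations.

Under reduced conditions, I anticipate a neonatal lead near fortyfold per cell and tenfold per stem cell. The legend should say that this recipe is optimized for pups, and that it remains open whether adults could do better in a different one. The figure will display both media, and the reduced-medium ratio will be the number we quote.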